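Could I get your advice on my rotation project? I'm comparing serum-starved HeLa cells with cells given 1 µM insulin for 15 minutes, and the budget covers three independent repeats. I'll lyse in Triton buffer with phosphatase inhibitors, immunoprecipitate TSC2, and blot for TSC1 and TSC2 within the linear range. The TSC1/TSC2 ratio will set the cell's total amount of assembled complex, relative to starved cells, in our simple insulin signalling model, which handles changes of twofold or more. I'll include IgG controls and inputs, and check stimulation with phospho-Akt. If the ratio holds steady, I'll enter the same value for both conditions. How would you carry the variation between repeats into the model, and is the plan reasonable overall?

Your plan is reasonable, and a steady ratio is the result I would expect. Over 15 minutes, insulin acts mainly through Akt phosphorylating TSC2 and shifting the complex away from lysosomes, probably with little change in how much TSC1 is bound. That would be a problem if you were using the ratio as a measure of activity towards Rheb, but you are using it for total assembled complex, which suits the measurement.

The ratio reports TSC1 per TSC2, so it could mislead if total TSC2 changed. A twofold change that quickly is unlikely, and your inputs would show it. Dissociation during lysis is another risk, although this is a stable complex that should tolerate Triton. Selective loss to the pellet also seems unlikely to matter at your scale, as Triton solubilises lysosomal membranes. The IgG control covers nonspecific binding, and phospho-Akt ensures that a flat result cannot be blamed on inactive insulin.

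Three repeats would be weak for detecting a 20% shift, but your model only needs twofold changes. With three paired values, the 95% interval extends about 2.5 standard deviations either side of the mean. If the mean is near no change and the standard deviation of the log2 fold changes is below about 0.4, the interval will exclude both halving and doubling. That seems achievable with careful blots, though it is not guaranteed.

Run the experiment as designed. Within each repeat, divide the insulin ratio by the starved ratio and take log2, then calculate the mean and its interval as 4.3 standard errors either side. Convert back to fold changes and run the model at the mean and both limits, with starved cells fixed at one. If the interval includes one and lies between 0.5 and 2, enter the same value for both conditions, and otherwise use the measured estimate with its range.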